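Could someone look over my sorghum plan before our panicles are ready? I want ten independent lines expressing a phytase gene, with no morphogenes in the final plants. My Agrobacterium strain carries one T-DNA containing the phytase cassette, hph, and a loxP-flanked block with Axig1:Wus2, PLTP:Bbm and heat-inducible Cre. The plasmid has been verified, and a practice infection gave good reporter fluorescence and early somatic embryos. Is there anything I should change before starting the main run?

**Best answer:** You can go ahead with that construct.

The Wus2 promoter becomes a concern when the morphogenes and the trait arrive in separate Agrobacterium cultures. Trait-only cells then depend on WUS protein from neighbours, so a strong promoter such as PLTP is needed and Axig1 may yield nothing. Your phytase gene and Wus2 share one T-DNA. The cell you want to regenerate makes its own WUS, which is the job Axig1 does well, and Cre removes the block afterwards.

Follow the ordinary excision workflow.

1. Prepare your single culture in infection medium with acetosyringone, at the density used in your practice run.
2. Infect healthy immature embryos of about 1.5–2 mm, keeping some uninfected ones to confirm that selection works.
3. Co-cultivate in the dark, then rest the tissue on medium that suppresses Agrobacterium while somatic embryos develop.
4. Induce Cre with the heat treatment established for your vector, before shoot regeneration. Continued morphogene expression can disturb plant development.
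5. Mature under hygromycin, for which 20 mg/L is a reasonable starting level, and root the shoots. Record each plant's source embryo.
6. Use PCR to confirm the phytase gene and hph, the junction left by excision, and the absence of the Wus2, Bbm and Cre cassettes. A plant with both excised and unexcised products is incompletely excised and should not count.
7. Count one event per source embryo, unless T-DNA junction analysis shows that plants differ. Check phytase expression and confirm the genotype in progeny.

To size the run, divide ten by your rate of independent, fully excised events per embryo, and allow roughly double for variable batches and weak expressers. Take that rate from your first completed batch, because fluorescence and early embryos do not tell you how many finished plants you will get.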